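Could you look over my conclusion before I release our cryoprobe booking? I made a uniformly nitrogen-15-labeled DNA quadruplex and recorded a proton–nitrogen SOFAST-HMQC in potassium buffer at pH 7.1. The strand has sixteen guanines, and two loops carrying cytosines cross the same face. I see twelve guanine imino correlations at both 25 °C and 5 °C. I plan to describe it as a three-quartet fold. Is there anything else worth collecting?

Collect a pH series first. Those cytosines could pair on a fourth quartet, whose four iminos can disappear through the pair's protonation exchange. HMQC loses them too, and cooling may not stop the motion.

Without reannealing, record HMQC and proton spectra from pH 4.5 to 9.4, including 5.0 and 5.8. Check that the aromatic fingerprint and conformer ratios persist. In the fullest proton spectrum, divide one conformer's Hoogsteen imino area by four times its one-proton area. Evidence for this effect is narrow, so confirm any recovered quartet through cyclic H1–H8 NOEs.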